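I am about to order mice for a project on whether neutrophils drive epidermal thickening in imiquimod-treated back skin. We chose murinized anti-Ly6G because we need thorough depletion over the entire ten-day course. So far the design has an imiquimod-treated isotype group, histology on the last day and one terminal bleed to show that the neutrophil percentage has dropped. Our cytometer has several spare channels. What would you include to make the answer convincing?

Your terminal bleed could show perfect depletion in mice that have also gained monocytes. Murinized anti-Ly6G can cause that gain in both circulation and inflamed skin, making either histological outcome ambiguous. The evidence is too sparse to predict its size in your model, so measure it.

1. Bleed at baseline, 24 hours after each injection and just before the next. Digest a fixed area of skin at the end.
2. Identify neutrophils and monocytes using viability, CD45, CD11b, Ly6C, Siglec-F and, in blood, CD115. Treatment blocks Ly6G staining.
3. Add counting beads, because losing neutrophils inflates every other percentage. Express absolute counts as ratios to isotype, with confidence intervals.
4. Require lasting neutrophil loss and steady monocytes in both compartments. A wide interval does not demonstrate steadiness.
5. If monocytes climb, rerun with rat 1A8 and its matched control, applying identical criteria. It depletes less efficiently, so keep genetic neutropenia as a fallback.

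Thinner epidermis under both regimens would implicate neutrophils. Thinning with only the murinized antibody could reflect deeper depletion or the extra monocytes, and would leave your question open.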